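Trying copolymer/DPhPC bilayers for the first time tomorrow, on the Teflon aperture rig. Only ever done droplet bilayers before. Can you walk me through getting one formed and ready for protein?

I'd fold them, assuming a short PBD-PEO copolymer and a roughly 100 µm aperture.

1. Mix polymer and DPhPC 1:1 by mass, dry off any chloroform and redissolve in pentane at 5 mg/mL total.
2. Dab each side with 1 µL of 1% hexadecane in pentane and let it dry. Keep any silicone oil from your droplet work off the film, as it can make these hybrids leak even though DPhPC tolerates it.
3. Add buffer below the aperture, spread 10 µL of mixture per side and wait five minutes.
4. Slowly raise each level past the hole, lowering and raising again if needed.
5. Look for roughly 30 to 60 pF above background and under 2 pA leak at 100 mV for five minutes. Refold if capacitance is low.
6. Add protein to the grounded side and stir briefly. Insertion may be slower than in droplets.

Fold plain DPhPC first to learn the movement.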